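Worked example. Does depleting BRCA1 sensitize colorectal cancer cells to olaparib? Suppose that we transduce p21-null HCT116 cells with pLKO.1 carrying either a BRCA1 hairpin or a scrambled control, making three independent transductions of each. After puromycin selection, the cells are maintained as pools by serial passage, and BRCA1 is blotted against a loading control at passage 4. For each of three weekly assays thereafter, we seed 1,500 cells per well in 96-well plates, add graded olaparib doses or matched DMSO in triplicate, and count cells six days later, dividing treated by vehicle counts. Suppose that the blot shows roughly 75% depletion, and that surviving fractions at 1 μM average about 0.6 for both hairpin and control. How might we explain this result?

I'd expect BRCA1 loss to sensitize these cells, so I first wonder whether the assayed cells were still depleted. The blot describes passage 4, but the assays follow one to three weeks later. Pools contain cells with varying knockdown, and BRCA1 depletion usually slows growth, which p21 loss may only partly relieve. At roughly eight doublings weekly, a 20% growth penalty gives poorly silenced cells a threefold advantage each week. If they start at 10%, they reach about 25%, 50% and 75% across my assays. Independent transductions all face this selection, and puromycin resistance doesn't guarantee silencing.

Could the remaining 25% of BRCA1 simply suffice? It might support substantial repair, and selection would compound this, because the most depleted, most sensitive cells disappear first, even before the blot.

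I also wonder about space. Six days at roughly 20 hours per doubling turns 1,500 cells into 200,000, while a well holds perhaps 50,000 to 100,000. Vehicle wells probably plateau, inflating surviving fractions and blurring small differences. However, strongly sensitized cells managing only three or four doublings would reach just 12,000 to 24,000 and should still stand out.

My leading explanation is therefore that passaging enriched cells with enough BRCA1 to repair normally, so this result doesn't show that BRCA1 is irrelevant. I'd look for a fading difference across the three assays and reblot the late pools. Then I'd assay fresh transductions immediately after selection, seeding about 300 to 500 cells and blotting at seeding and harvest.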